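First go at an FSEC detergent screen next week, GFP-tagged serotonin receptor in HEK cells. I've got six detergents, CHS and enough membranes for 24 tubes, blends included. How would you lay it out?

I'd run 16 conditions first and save eight tubes for follow-up:

- Use six tubes for each detergent alone at 1%, or 2% for OG.
- Use six for the same detergents with CHS at 10:1.
- Use three for blends with CHS, such as DDM/CHAPS, LMNG/GDN and DDM/LMNG, if you have them.
- Duplicate DDM/CHS to gauge scatter.

Solubilise 150 µl at about 3 mg/ml protein for an hour at 4 °C, spin at 100,000 g for 30 minutes, and run everything in one buffer containing 0.03% DDM. Rank by monomer height, symmetry and low void signal, ignoring the late free GFP peak.

Then repeat the best four with and without antagonist, heating half of each at 40 °C for ten minutes and respinning to compare stability. Dissolve the CHS stocks beforehand, as they need sonication.

If nothing mild gives monomers, 0.25% Fos-choline-14 with 0.1% CHAPS and CHS may work. Keep CHAPS low, since an excess can leave oligomers, and check ligand binding, since Fos-choline can give inactive monomers.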